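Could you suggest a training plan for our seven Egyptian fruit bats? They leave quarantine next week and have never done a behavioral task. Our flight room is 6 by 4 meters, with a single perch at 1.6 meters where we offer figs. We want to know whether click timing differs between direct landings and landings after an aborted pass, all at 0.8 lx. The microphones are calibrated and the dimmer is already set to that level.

Reset the dimmer to about 28 lx for their first lessons. If you start at 0.8 lx, few or none may become reliable, whereas bats that already know the perch can use it at that level. Seeing the room probably lets them memorize it.

Mark the perch's final position and let them roam until they find the figs, with other figs out of reach around the room as a smell control. Still in good light, rotate release sites and allow a three-minute break after landings. A bat graduates when it lands on 80% of trials on two consecutive days.

Now go down to 0.8 lx, changing nothing else, and require the same performance again before collecting data. Both of your landing types count as successes, but label them separately. Expect more circling at this stage.

Leave slack in the calendar, because this advice rests on few bats and transfer may be slower after brief lit training. Follow each animal's daily score. If it plateaus, dimming in stages is a reasonable, untested fallback.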